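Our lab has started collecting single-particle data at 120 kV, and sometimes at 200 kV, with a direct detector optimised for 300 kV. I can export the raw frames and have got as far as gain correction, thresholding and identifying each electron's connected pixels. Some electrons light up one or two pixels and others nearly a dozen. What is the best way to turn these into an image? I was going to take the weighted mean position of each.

Use the weighted mean, at sub-pixel precision, only for electrons covering fewer than five pixels. For the rest, count the pixels, call that N, and add 1/N to each, ignoring their intensities.

Wide events seem to arise when an electron scatters back through the sensor and leaves weak charge away from where it entered. That charge misleads the mean so much that simply choosing the brightest pixel is clearly better at 120 kV. An even spread improves on both, since a doubtful position no longer enters the image as a sharp spike. Don't spread the compact events, whose positions are good.

Your camera may differ from the one model this is based on. Reconstruct each event size with matched counts, particles and alignments, and move the boundary to where the half-map Fourier shell correlation deteriorates abruptly. Compare the three placements on the wide events in the same way.

Afterwards, run the full pipeline from motion correction. Expect a useful improvement in high-frequency signal-to-noise at 120 kV, and less than half as much at 200 kV.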